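An RNA chemist would naturally assume that a capture tag merely retrieves whatever a drug-like probe has bound. Yet a built-in desthiobiotin tag can bring down enough unrelated RNA to conceal the real target, probably because it or its linker binds RNA weakly.

Microscopists meet a related surprise with the guide RNAs that direct Cas13 protein to a transcript. A dye improves imaging at one end but can abolish it at the other, probably by upsetting folding or recognition. In each case, the reporting group alters the binding it should report.

Consider this request to our facility.

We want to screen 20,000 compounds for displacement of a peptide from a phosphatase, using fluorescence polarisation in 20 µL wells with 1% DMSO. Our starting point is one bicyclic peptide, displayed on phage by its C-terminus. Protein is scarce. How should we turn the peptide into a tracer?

Your peptide is small, like the probe, and offers two ends, like the guide. Here the danger is lost affinity, so a background control won't reveal it. A badly placed dye could make you consume far more protein, or abandon a workable screen.

Please don't regard the phage attachment point as proven. Fluorescein on that C-terminus can give micromolar binding from a peptide that is nanomolar without dye or with it on the N-terminus. Neither end is known to be generally better. Send us both conjugates and the unlabelled peptide. We will titrate phosphatase into 1 nM of each conjugate, measure the unlabelled form by surface plasmon resonance, and adopt a tracer that agrees within a few-fold.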